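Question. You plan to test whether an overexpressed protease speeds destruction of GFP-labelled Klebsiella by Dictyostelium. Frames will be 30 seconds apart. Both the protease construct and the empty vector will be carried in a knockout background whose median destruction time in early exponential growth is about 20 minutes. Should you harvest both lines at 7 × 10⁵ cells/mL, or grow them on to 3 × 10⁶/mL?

Model answer. Harvest at 7 × 10⁵/mL. Any search for a speed increase raises the question of whether the reference can be visibly beaten. Gains disappear when it already finishes close to the shortest measurable time. Sparse wild-type amoebae pose that problem: they destroy Klebsiella in 3–5 minutes, so they are grown denser to slow them before testing for acceleration.

That difficulty requires a fast control, and this one takes about forty frames. Halving its time would remove twenty frames, an easily resolved change. Further slowing is unnecessary.

Collect both lines at the same early exponential density and film them in each experiment. Build survival curves from engulfment, censor bacteria still fluorescent when tracking ends, and compare areas under the curves, treating experiments as the replicates.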